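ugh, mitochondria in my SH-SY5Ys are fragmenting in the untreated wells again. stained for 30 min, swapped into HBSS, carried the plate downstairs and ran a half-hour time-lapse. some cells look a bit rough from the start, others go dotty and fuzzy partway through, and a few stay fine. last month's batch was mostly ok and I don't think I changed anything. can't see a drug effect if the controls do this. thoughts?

My bet is stress from the HBSS and the trip, with phototoxicity on top.

- Cells that start rough suggest cooling or pH drift, and HBSS also starves them. Use warm, phenol red-free medium with 20 mM HEPES and your usual serum, carry the plate insulated, and allow 20 minutes at 37°C.
- Going dotty and fuzzy midway suggests light-induced depolarisation. Try a quarter of the light, frames every minute, and less dye (25 to 50 nM if MitoTracker). The fuzz may be escaped dye still fluorescing in the ER, so score it separately from fragmentation.
- This batch may be more fragile, so check passage number, confluence and mycoplasma.

On one untreated plate, compare HBSS with medium, then check unexposed fields after the movie. Damage only where you filmed means light, while damage throughout the HBSS wells means buffer. If everything looks bad, use fresh dye and thaw an earlier passage.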